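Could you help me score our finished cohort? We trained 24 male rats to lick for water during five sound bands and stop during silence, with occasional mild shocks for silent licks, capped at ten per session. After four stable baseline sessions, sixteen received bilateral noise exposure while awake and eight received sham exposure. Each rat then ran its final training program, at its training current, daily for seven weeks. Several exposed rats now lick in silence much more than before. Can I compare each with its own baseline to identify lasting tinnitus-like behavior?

Records like these arise because a rat trained to drink during sound may also drink when it hears a phantom sound. Silent licking also rises when shocks are withdrawn after exposure, since the learned suppression weakens. In that case, even shams cross their baseline cutoffs.

Your rats stayed on their final training program and current. Silent licking had the same consequences before and after exposure, so go ahead with the baseline comparison.

1. Remove lick-free runs that begin with a sound trial, since an idle rat can look well suppressed.
2. For each rat and session, group the remaining silent trials by the preceding band. Divide the licks by the number of silent trials in each group.
3. Take the upper limit of the four baseline sessions as the cutoff. It should be near one lick per trial.
4. Score the shams identically and confirm that they stay within their cutoffs.
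5. Call an exposed rat positive if at least one band consistently exceeds the cutoff through weeks five to seven. Earlier scores sort rats poorly, because nearly all start positive and some remit and relapse.
6. Check that licking during sound is unchanged and that positive and negative rats have similar hearing thresholds. Differences could point to thirst or hearing loss.
7. If the negative rats are still available, test them three hours after salicylate at 350 mg/kg intraperitoneally, with a saline control. Silent licking should rise and then recover within five days, showing that they can still respond.

Report the outcome as tinnitus-like behavior, since the task does not independently verify what a rat hears. An animal that returned to baseline may have recovered or may have relearned when to stop.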